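When you profile a bacterial community by sequencing, lysis can change the answer without changing the yield. In 16S sequencing of raw cow's milk depleted of fat, casein and cow DNA, vigorous bead-beating alone gives smaller shares of Staphylococcus and Streptococcus, and lower Shannon diversity, than a protocol combining enzymes, heating and somewhat shorter beating. With the DNeasy PowerFood Microbial kit, amplicon yields are similar either way, so judging extraction by yield misses the difference.

The enzymes probably drive the shift, possibly by weakening cell walls that survive beating. Alternatively, longer beating may release more DNA from other tough organisms, lowering these genera's shares. Copy the whole protocol before varying its parts.

Take the roughly 100 µL of bacterial suspension left after cow DNA depletion and DNase inactivation. Add 450 µL PowerFood Solution MBL, 100 U mutanolysin and 1 µL lysozyme (25 µg/mL, which could mean stock or final concentration, so record your choice). Incubate for 30 minutes at 37 °C and 350 rpm. Add 10 µL proteinase K at 12.5 mg/mL and incubate for 30 minutes at 55 °C and 350 rpm. Hour-long digestions give essentially the same profiles. Heat for 10 minutes at 70 °C, beat for four 30-second runs at 6.5 m/s (a setting to validate), and finish the column purification.

Results differ between labs, and higher diversity does not prove accuracy, so check the effect yourself. Use your own samples and a whole-cell mock community containing staphylococci, streptococci, Gram-negatives and Corynebacterium. Extract in triplicate with and without enzymes, keeping incubations, heating, beating and PCR identical. Compare genus shares and Shannon diversity. A shift beyond replicate variation means the enzymes matter, and they improve accuracy if the mock moves towards its known composition.

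Harder beating is not necessarily more accurate. With the MagMAX Total kit, 10 seconds at 4 m/s plus proteinase K profiles a milk mock community more accurately than two minutes at 6.5 m/s, but under-recovers Corynebacterium. That ranking may change when enzymes precede both settings, so compare the two on your mock after digestion.

Adding mutanolysin to beating also raises Staphylococcus and Streptococcus shares among human-associated bacteria, but check first in mastitic or processed milk, pellets without cow DNA depletion, and other sample types. PowerFood's beads and column suffice without enzymes when you only need enough amplicon.

When proportions or diversity in raw milk matter, start with the full enzyme-plus-bead protocol. Choose the beating setting that best reproduces the mock's known composition, and keep the enzymes unless your check shows that they add little or worsen accuracy.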